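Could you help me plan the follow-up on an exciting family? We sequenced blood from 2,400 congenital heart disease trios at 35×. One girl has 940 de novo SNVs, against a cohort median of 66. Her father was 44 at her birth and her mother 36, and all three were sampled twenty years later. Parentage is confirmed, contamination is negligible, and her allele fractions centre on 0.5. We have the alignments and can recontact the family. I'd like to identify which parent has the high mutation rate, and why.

Most people would validate the variants in the girl, phase them and search the implicated parent's DNA repair genes. Yet validation and phasing can both look convincing when the variants are simply inherited. If a clone with a deletion dominates one parent's blood, that parent seems to lack alleles that their germline passed on. These are real in the daughter and all phase to one side. A count near a thousand makes this my first suspicion, although too few cases are known to set a cutoff.

1. Plot the 940 calls by position. This matters most, because a parental deletion piles calls into one region, whereas hypermutation spreads them over the genome.

2. In any crowded region, compare each parent's heterozygous-to-homozygous ratio with the rest of your cohort. Inspect the reads too, including at rejected calls. Lost heterozygosity and stray alternate reads in the same parent point to inheritance. Lower coverage suggests a deletion, though copy-neutral loss should mislead you equally. Passing a depth filter excludes neither.

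3. If the picture is unclear, request a second tissue, such as skin, from that parent and look for heterozygous genotypes. Also check population databases, where many of the variants should appear unless your pipeline removed known polymorphisms.

4. Mask the region and compare her remaining count with the age expectation. Obtain this from an identity-link negative binomial regression: expected count = b0 + b1 × paternal age + b2 × maternal age. If she now fits, you have no evidence of a high rate in either parent.

5. Drop artifactual and poor-quality trios and refit. With N trios, test studentized residuals against a t distribution with N − 3 degrees of freedom at P < 0.05/N.

6. Pursue only dispersed excesses. A significant excess from one parent, judged against the usual 77% paternal share, warrants examining signatures, preconception chemotherapy and biallelic repair defects. Balanced phasing with excess allele fractions below 0.4 suggests postzygotic mutation.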